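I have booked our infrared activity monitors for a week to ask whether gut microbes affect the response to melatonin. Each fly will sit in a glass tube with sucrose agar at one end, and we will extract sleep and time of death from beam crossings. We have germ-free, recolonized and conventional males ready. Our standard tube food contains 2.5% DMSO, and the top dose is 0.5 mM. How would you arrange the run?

Cut the DMSO to 0.25% for all three groups. Your standard level can kill germ-free flies even if conventional ones look fine, and solvent-free tubes would expose that loss without saving your week. For the top dose, add 250 µL of fully dissolved 200 mM stock per 100 mL of agar. The lower level still needs checking, so first monitor vehicle against solvent-free tubes in each group, including the recolonized males. Go lower if survival or sleep differs. Retain those controls in the main run, and measure melatonin's effect against each group's own vehicle.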